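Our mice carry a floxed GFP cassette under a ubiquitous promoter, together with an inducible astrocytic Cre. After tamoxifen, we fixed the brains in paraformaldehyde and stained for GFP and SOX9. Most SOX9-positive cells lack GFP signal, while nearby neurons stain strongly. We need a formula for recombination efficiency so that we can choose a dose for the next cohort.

A dark astrocyte has either lost GFP, never expressed it, or escaped detection, probably through fixation masking that bright neurons withstand. Thus the positive fraction is F = F₀(1 − r), where F₀ comes from identically processed Cre-negative reporter mice. Efficiency is r = 1 − F/F₀, which becomes unreliable when poor detection shrinks F₀.

Before blocking, heat sections from both groups in 0.1 M Tris, pH 8.0, with 50 mM glycine (80°C, 15 minutes). Supporting evidence is thin, so stain unheated neighbors alongside. If F₀ rises and GFP-free tissue stays blank, calculate efficiency from heated sections.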